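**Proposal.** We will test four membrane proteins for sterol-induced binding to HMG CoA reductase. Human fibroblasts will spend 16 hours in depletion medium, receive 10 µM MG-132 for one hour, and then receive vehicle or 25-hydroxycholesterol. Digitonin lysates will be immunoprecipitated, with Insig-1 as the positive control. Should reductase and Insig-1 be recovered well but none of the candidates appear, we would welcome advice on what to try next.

**Review.** No cell in this design escapes the pretreatment, yet the conclusion will concern normal cells. An additive that acts on a living system moves the baseline along with the test, so comparing the two won't expose it. Fluorescent beacons for counting RNA have this problem: they can raise their target's level, probably by stabilising it, and recounting the same cells merely confirms the inflated number.

Here the additive is MG-132, and Insig-1 offers the false comfort. The drug protects reductase and increases bound Insig-1, while lowering the binding of another true partner, UBIAD1. Support for this is slight, and your candidates may behave differently, but you could discard a real one.

Before changing detergents or antibodies, run four arms side by side, crossing sterol with inhibitor. Limit bait loss by giving 1 µg/ml 25-hydroxycholesterol for only 45 minutes. Add UBIAD1 as a second control, and normalise each background-subtracted signal to precipitated reductase. If you can afford just two arms, make both inhibitor-free from the outset.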